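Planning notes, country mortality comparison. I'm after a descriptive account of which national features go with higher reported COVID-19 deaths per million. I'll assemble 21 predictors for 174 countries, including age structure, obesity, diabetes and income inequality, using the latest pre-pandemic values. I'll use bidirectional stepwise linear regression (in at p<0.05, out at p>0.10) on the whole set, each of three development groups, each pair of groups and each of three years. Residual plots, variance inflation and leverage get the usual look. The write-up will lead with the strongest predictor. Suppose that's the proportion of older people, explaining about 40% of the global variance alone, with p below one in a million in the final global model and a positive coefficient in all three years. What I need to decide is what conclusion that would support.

Let's start with what we're describing: which kinds of countries reported more deaths per million. Age structure is a natural candidate, because the risk of dying from COVID-19 rises steeply with age and our outcome is a crude rate.

Could stepwise selection have manufactured the result? It does make final p-values too small and coefficients too large, and it can swap correlated predictors in and out. But 40% of the variance across 174 countries is a correlation of about 0.63, or a t statistic of roughly 11, before any selection. Searching 21 predictors comes nowhere near producing that by chance, even allowing for resemblance between neighbouring countries. The three positive yearly coefficients show that it isn't peculiar to one year, although they reuse the same countries. We should be much more cautious about the ranking of weaker predictors and the small subgroup models.

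Next, older countries tend to be richer and to test and register deaths more completely. That could account for a substantial part of the slope, and it would matter greatly if we claimed to measure the effect of ageing on true mortality. Our question is about what goes with reported mortality, though, so it affects the explanation while leaving the association intact. For the same reason, a weaker slope within development groups, where the age range is narrower, wouldn't overturn the global pattern.

So we can lead with it: countries with older populations reported higher COVID-19 deaths per million, with the proportion of older people the strongest of the predictors examined, accounting alone for about 40% of between-country variance and showing a positive association in all three years. We'd give the unadjusted slope and interval, label the stepwise p-value as nominal, and say that this country-level association includes differences in development and reporting. It doesn't estimate individual risk or the share of deaths caused by age.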